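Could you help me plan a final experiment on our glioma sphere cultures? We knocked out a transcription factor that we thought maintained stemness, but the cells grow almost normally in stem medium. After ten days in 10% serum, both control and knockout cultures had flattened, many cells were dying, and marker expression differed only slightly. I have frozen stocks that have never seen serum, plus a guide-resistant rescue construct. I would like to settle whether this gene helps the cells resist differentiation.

Repeat the experiment, keep it going for at least four to five weeks, and count the floating spheres that come back. Both genotypes attach at first. Controls may only rebuild spheres after two to three weeks of increased death, so day ten can miss an all-or-none difference.

1. Thaw your unexposed stocks, because resistance acquired in serum takes around ten weeks to fade.
2. Seed one million dissociated cells per uncoated T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. Small wells may contain too few resistant cells. Include the rescue, which may be partial, and parallel flasks in stem medium to check general fitness.
3. Keep feeding through the die-off. A reasonable, unoptimized schedule is to replace half the medium twice weekly, returning floating cells and never passaging.
4. Image weekly and choose the counting day from a control pilot, since some lines respond by day 20. Count ten random fields per flask in three independent experiments. Spheres per flask equals mean spheres per field times flask area divided by field area.
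5. Collect RNA at baseline, day 3 and week 10. At week 10, harvest spheres and adherent cells separately and measure your factor's protein, OLIG1 and FN1. Adherent controls can silence the factor and resemble knockouts, so pooling or aspirating the spheres hides the effect.
6. At weeks eight to ten, replate each fraction into both media and follow viability and spheres for a month. Adherent controls may rebound quickly, and knockouts late or never.
7. Repeat with 10 to 20 cultures expanded from one to three cells each. Spheres in nearly all controls favor plasticity over a pre-existing subclone.

The evidence is limited and comes mainly from H3K27M lines. If your controls produce no spheres after a few months, this readout cannot answer your question.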